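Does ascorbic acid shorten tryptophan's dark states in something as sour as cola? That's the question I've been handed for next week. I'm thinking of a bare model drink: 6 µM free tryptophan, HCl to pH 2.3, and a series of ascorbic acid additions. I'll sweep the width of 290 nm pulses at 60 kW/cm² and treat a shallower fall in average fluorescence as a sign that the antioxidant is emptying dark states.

A shallower fall would be ambiguous in that recipe. Near pH 2, unbuffered tryptophan driven this hard regains fluorescence as pulses stretch from 0.5 to 10 µs. The recovery fades only gradually with pH, so 2.3 won't get me clear of it. It could cancel some of the triplet signal even in my antioxidant-free reference.

So the main change is 40 mM HEPES in every tube, which leaves almost none of the recovery near pH 2. I'll adjust to 2.3 after all additions. HEPES also reduces the fast initial decay, so I mustn't credit that to ascorbic acid by comparing against an unbuffered blank.

No real drink contains HEPES, admittedly. I could leave it out and try fitting both protonation forms, but that needs triplet rates measured separately, and those may be just what the antioxidant changes.

I don't yet know how my particular mixture behaves, so I'll first compare no buffer, HEPES and NaCl of equal ionic strength at pH 2.3 and full power. If HEPES alone removes the recovery, the whole series gets HEPES.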